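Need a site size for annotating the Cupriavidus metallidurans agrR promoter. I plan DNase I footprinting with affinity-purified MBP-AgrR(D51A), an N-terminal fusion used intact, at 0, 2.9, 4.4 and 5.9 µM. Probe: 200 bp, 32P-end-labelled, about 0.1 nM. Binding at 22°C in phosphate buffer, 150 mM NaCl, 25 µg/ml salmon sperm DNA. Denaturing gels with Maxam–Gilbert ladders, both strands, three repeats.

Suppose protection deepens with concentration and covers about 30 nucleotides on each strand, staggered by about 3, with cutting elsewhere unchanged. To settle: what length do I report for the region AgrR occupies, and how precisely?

I'll start with the amounts. Protein exceeds probe by roughly 30,000- to 60,000-fold, so the probe cannot deplete it. Salmon sperm DNA supplies about 38 µM base pairs, enough for roughly 1 to 2 µM dimers if fully coated, against 1.5 to 3 µM dimers added. It could therefore lower free protein, but that would mainly affect apparent affinity. Could micromolar protein instead spread along the probe or inhibit the nuclease? I would expect widening boundaries or generally weaker cutting. A single patch that deepens while cutting elsewhere stays unchanged argues against both.

Next I wonder whether MBP enlarges the footprint. It is about 42 kDa and roughly 4 to 6 nm across, whereas 30 bp spans about 10 nm, so it could shield an extra turn if held against the DNA. However, in a response regulator, an N-terminal tag sits on the receiver domain, away from the C-terminal DNA-binding domain, and a tethered tag usually leaves nuclease access. A dimer covering about two helical turns would already give a footprint near 30 nucleotides. I see little reason to invoke substantial tag shielding, although only cleaved protein would exclude it.

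The main limit is DNase I itself. It needs several base pairs of clearance and cuts unevenly, so protection exceeds the directly contacted sequence, often by roughly 5 to 10 bp overall. The three-nucleotide stagger is expected from cutting across the minor groove. The ladders locate bands to about one nucleotide, but gaps between usable cuts blur each boundary by roughly two or three.

I would report an approximately 30 bp DNase I-protected region, with each edge uncertain by about 2 to 3 bp, and name MBP-AgrR(D51A) as the protein used. I would give coordinates for each strand, noting that their combined span is about 33 bp. That is suitable for promoter annotation, with the minimal recognition sequence likely to be shorter.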